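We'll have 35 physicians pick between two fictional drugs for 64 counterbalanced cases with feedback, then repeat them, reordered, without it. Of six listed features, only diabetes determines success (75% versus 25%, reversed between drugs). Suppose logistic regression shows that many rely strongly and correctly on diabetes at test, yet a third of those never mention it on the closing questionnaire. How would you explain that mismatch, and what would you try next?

My first question is whether the regression really identifies reliance on diabetes. It works best with independently varying cues, whereas real patients have correlated features. These constructed, counterbalanced cases should provide that independence. Chance runs in each physician's feedback could make irrelevant features look useful, but would hardly produce strong, correctly directed diabetes weights in many people.

Could they be remembering the repeated cases? That would require retaining dozens of similar profiles, each with one noisy outcome, so I doubt it contributes much.

Cue-learning questionnaires also assume that people report whatever they know, which is safest with arbitrary symbols. Physicians might omit diabetes as too obvious or hard to justify. That could explain some omissions, although prior medical knowledge cannot tell them which fictional drug suits diabetics.

I would read the mismatch as real learning from feedback that guides choices more fully than it appears in self-report. It is consistent with implicit learning, though an omission does not establish unawareness. Next I would use new cases, then ask physicians to rank all six features and estimate each drug's success with and without diabetes, with confidence ratings. Accurate choices alongside chance-level answers would support implicit learning, while accurate prompted answers would show that the questionnaire missed explicit knowledge.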